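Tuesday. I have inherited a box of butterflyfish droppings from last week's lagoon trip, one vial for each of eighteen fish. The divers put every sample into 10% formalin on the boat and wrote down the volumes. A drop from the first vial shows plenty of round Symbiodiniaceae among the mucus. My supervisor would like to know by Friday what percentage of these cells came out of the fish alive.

Everything in these vials is dead now, so I need a record of each cell's condition on the boat. A tidy outline won't provide that, because dead cells can look fine. Trypan blue may: symbionts fixed alive in 10% formalin are reported to keep it out, while earlier casualties turn blue. I shouldn't need another dive.

That claim is thinly supported, so controls come first. Today I'll fix healthy cultured symbionts, heat-killed ones and an equal mixture, expecting brown, blue and roughly half of each. I'll hold some back to recheck at the samples' storage age. Only if they don't separate will I settle for reporting intactness.

Each sample gets five seconds of homogenizing in the hood, then 120 µm and 20 µm mesh. I'll mix 60 µL of filtrate with 40 µL of 0.4% dye, wait five minutes and do eight chamber counts. Brown/(brown + blue) gives one value per fish. Friday's figure will be labeled "alive at fixation," since I can't see fully digested cells or test growth.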